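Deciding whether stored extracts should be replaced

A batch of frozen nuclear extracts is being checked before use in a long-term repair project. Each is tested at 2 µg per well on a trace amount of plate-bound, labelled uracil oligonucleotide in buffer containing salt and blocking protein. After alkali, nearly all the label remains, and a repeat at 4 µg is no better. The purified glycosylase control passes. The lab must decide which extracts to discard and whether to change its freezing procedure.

Discard nothing yet. Sound extracts can fail this test, probably because their DNA-binding proteins bury the substrate. Doubling the load adds more of those proteins, while the purified control contains none.

The main remedy is to retest with competitor DNA. Put herring sperm DNA into samples and standards at 1 µg/ml. Tune it at 4 µg of extract, settling on the least that gives peak cleavage with no effect on the standards.

To confirm the diagnosis, incubate wells with extract under the original conditions and apply excess pure glycosylase ahead of the alkali. A merely dead extract should allow full cleavage, whereas covered DNA will resist it. Interference is expected above roughly 0.5 µg, but evidence for that boundary is narrow.

To judge storage, dilute frozen and freshly made extracts of the same cells with competitor present. Fit standard signals to y = A·exp(−Bx) + C and compute activity as x = −ln[(y − C)/A]/B, omitting plateau values. Consider replacement only if frozen material remains weaker where activity tracks protein and lesion-free controls stay intact.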